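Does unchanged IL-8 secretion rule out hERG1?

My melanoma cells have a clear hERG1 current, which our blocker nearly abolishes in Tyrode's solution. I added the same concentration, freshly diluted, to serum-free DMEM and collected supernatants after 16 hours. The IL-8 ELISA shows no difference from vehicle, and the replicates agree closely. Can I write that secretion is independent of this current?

Best answer: You verified block in Tyrode's but treated the cells in DMEM. Some blockers weaken within minutes in medium, even when freshly added without serum, so your result is inconclusive for now.

To check yours, incubate a dose series, up to several tens of times your concentration, in DMEM for 15 minutes and with cells for 16 hours. Apply these under voltage clamp and calculate percentage block as 100 × (1 − current with drug / current in drug-free DMEM). Unchanged IL-8 counts against the current only at a dose that still blocks strongly after 16 hours.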